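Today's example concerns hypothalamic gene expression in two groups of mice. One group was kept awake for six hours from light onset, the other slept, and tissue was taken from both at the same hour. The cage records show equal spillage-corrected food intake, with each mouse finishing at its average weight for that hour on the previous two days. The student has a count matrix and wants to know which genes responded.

Counts like these come from extracting each animal's RNA, sequencing it, and assigning reads to genes. They reflect whatever the hypothalamus experienced that morning, including hunger or feeding.

That causes trouble when sleep-deprived mice lose weight, sometimes about 5% despite free chow, or when they eat extra. Weight loss requires more than pair-feeding, so you would add fasted sleepers or supplement the deprived animals. Extra eating requires matched intake or food removal from both groups, plus weighing, since a deficit remains possible. Laboratories see mixed responses, so check the records whenever you run this experiment.

Here the records settle the matter. Intake was equal, and weight held against each animal's own time-matched baseline. There is no loss for a fasted group to match and no extra meal to control.

Go ahead with the ordinary two-group analysis. Check sample quality, normalize the counts, fit a count model with the mouse as the replicate, and control the false discovery rate. Report the resulting genes as responses to the deprivation procedure, which as usual includes any handling stress.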